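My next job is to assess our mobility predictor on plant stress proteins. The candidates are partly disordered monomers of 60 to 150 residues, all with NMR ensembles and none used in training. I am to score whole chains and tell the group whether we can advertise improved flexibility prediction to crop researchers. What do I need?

I need something to beat. Correlation alone won't do, because several standard disorder and B-factor tools don't significantly surpass PSIPRED states recoded as helix 1, strand 2 and coil 3.

I'll get Spearman correlations with local RMSD for that recoding and our predictor, pair them by protein, and run a Wilcoxon signed-rank test. I'll also control for predicted disorder and terminal distance, since the recoding isn't a proven substitute for that. A median around 0.7 is my realistic top mark. We advertise better ranking only if we clearly win.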